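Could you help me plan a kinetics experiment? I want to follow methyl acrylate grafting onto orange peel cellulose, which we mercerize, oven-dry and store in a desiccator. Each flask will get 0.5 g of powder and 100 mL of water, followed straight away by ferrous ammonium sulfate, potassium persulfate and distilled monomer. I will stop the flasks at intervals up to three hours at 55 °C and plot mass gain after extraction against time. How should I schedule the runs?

Start every flask a day early, and stir the powder slowly in its 100 mL of water for 24 h at room temperature. Used straight from storage, dried, mercerized citrus cellulose gains only about 2%, leaving you almost no curve to fit. Soaked, it can gain over 80% in two hours.

Run each reaction in that same suspension, under a condenser, with iron equimolar to persulfate. Once the fiber is soaked and the monomer distilled, nitrogen brings no improvement, and halving the iron lowers grafting. Fill the flasks on Monday and graft in air on Tuesday.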